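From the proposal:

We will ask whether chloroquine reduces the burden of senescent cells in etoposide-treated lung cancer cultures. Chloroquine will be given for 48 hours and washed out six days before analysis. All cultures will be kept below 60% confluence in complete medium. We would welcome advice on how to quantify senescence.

Review. Crowding can mimic arrest, but your confluence limit deals with that. My concern is that the drug acts on an organelle that generates the field's default readout. In that arrangement, a lost signal can masquerade as a lost cell state. Certain mutant worms show the pattern, for unknown reasons: their germ cells enter meiosis without its usual marker.

Chloroquine disturbs lysosomes, where SA-β-gal works. A day of bafilomycin A1 can almost eliminate that stain a week after washout, probably by lasting enzyme disruption, in cells that otherwise look senescent. Chloroquine might do likewise, falsely confirming your hypothesis.

Build the definition on DNA content, size and arrest, excluding SA-β-gal. Count cells above 4C per dish, and image for enlarged, p21-positive cells unlabelled by 24 hours of EdU. Record the stain separately. It should agree with imaging after etoposide alone, and an isolated drop after chloroquine would suggest interference.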